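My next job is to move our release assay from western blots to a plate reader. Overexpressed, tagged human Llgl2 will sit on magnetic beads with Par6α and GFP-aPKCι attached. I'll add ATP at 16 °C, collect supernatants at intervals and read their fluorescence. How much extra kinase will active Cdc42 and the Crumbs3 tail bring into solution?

A new detector won't change how these beads behave. ATP alone will free most of the kinase within a few minutes, leaving little room to see the regulators act.

I should therefore preload with 10 μM ADP and 10 mM MgCl₂. Wells then get 100 μM ATP, either alone or with 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs3 C-terminal peptide. I'll sample at 0, 2.5 and 15 minutes, subtract blanks, and express supernatant fluorescence as a fraction of the total. ATP alone should now release little, while the complete mixture should clear the kinase from the beads in about a quarter of an hour.

Why would ADP make such a difference? Probably because the stalled complex holds ADP in cells and loses it during isolation, so ATP skips the slow ADP departure that the regulators speed up. It could also be that ADP just inhibits the kinase while the regulators loosen the complex separately.

The preload works on either explanation, so it goes into the plate protocol.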